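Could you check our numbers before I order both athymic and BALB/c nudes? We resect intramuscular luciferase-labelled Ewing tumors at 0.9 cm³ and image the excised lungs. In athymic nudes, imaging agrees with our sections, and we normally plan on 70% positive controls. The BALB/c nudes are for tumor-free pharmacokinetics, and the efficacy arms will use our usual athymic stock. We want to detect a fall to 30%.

Your tumors will all grow in the strain in which your imaging already works. Luminescence can mislead after a change of host, because the new strain may carry metastases just as often but at sizes below detection. Your BALB/c nudes contribute no lung scores, so you can keep your endpoint and your usual control rate.

Use the standard calculation for 80% power at two-sided 5% significance:

n = [1.96√(2m(1−m)) + 0.84√(a(1−a) + b(1−b))]² / (a−b)².

With a = 0.70, b = 0.30 and their mean m = 0.50, you need 24 evaluable mice per arm. Add your normal allowance for failed engraftment and surgical losses. Randomize the animals, resect at 0.9 cm³, and keep the follow-up interval and camera settings unchanged. Have the images scored blind, and compare the proportions of positive mice.

Reports on host strain effects are mixed, so if you ever move the efficacy work into BALB/c nudes, check imaging against histology there first. This order needs no such pilot.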